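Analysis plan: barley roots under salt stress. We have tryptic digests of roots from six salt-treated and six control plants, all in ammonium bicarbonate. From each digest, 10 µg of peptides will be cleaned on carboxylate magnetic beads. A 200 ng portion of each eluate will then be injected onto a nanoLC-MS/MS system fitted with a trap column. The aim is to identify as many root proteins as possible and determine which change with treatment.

Clean-up will follow the standard SP2 bead protocol, without an additive. Losses, probably from adsorption, become a concern when only about 10–250 ng of peptides goes onto the beads. In that range, adding 0.01–0.1% mixed-length polyethylene glycol beforehand can more than compensate on a trap-column system. Here the beads receive 10 µg, and the 200 ng portion is taken afterwards, so a carrier is not expected to add identifications. We will bind at 95% acetonitrile, wash twice with acetonitrile, elute in 2% acetonitrile and compare the groups as planned.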